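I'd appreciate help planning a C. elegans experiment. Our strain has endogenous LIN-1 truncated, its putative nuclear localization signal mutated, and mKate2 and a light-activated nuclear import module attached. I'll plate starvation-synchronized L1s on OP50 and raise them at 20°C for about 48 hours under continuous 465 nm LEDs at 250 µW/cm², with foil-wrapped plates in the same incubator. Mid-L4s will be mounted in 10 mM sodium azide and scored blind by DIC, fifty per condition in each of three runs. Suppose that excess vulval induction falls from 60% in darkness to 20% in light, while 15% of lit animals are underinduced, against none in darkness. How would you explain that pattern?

Vulval scoring records how many precursor cells adopted vulval fates, normally three of six. LIN-1 represses those fates until Ras–MAPK signalling relieves the repression. Keeping it out of the nucleus should therefore cause excess induction, as seen in darkness, and light-driven import should restore repression. A truncation removing the C-terminal MAPK regulatory region would also make the protein hard to switch off, so enough nuclear LIN-1 could block even the normally induced cells.

The main alternative is that two days of blue light harms the larvae and weakens induction by itself, which could both reduce excess induction and produce underinduction. However, 250 µW/cm² is only 2.5 µW/mm², roughly a hundred to a thousand times below intensities typically used for acute light avoidance or channelrhodopsin stimulation. Prolonged exposure could cause mild stress or delay, but it would have to remove the excess induction in two-thirds of affected animals and override a very robust fate decision in 15%, while still allowing development to mid-L4. That is unlikely at this dose. If the switch did nothing, both groups should remain near 60%, with essentially no underinduction.

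A temperature difference between lit and wrapped plates could also alter penetrance, but so little power should warm agar by only a fraction of a degree, provided the LED housing is not heating the shelf. Azide is applied well after the fates are set and cannot create the pattern.

The best explanation is that light drives LIN-1 into the nucleus and restores repression of vulval fate. Darkness gives a partial loss-of-function phenotype, while light rescues most animals and overshoots in some, consistent with poor inhibition of the truncated protein by MAPK. The remaining 20% probably reflects incomplete or variable import. Nuclear mKate2 enrichment in lit precursor cells around early L3, together with normal vulvae in identically lit wild-type animals, would confirm this reading.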